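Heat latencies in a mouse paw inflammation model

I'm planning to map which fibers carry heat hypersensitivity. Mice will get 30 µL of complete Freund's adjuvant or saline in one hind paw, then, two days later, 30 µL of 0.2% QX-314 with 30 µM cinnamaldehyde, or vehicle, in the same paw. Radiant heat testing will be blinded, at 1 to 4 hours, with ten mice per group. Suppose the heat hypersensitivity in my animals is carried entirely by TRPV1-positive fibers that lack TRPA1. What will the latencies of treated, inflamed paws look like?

QX-314 is permanently charged and blocks sodium channels from inside, so it needs an open, large pore to enter a fiber. Cinnamaldehyde at 30 µM opens TRPA1 without appreciably activating TRPV1, leaving the fibers carrying your hypersensitivity unloaded.

Could inflammation let QX-314 in anyway? Sensitized TRPV1 can admit some, but block without an added agonist is mainly a concern at higher doses, around 1–2%. Yours is 0.2%, roughly 6 mM before dilution in a swollen paw, and each heat trial opens TRPV1 for only seconds. Substantial block is therefore unlikely, although a QX-314-only group would be needed to interpret any unexpected relief.

Silencing the TRPA1-positive fibers removes none of the input that, on your assumption, drives the hypersensitivity. Treated, inflamed paws should therefore keep their short latencies from 1 to 4 hours, close to those of vehicle-injected inflamed paws and clearly below saline controls. As a rough illustration, expect 4–6 seconds in both inflamed groups if your baseline is 10–12 seconds.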